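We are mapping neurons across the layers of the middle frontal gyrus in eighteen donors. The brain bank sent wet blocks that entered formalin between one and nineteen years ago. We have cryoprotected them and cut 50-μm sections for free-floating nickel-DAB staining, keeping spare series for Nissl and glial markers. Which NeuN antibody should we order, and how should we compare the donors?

Nineteen years in formalin is the telling detail. DAB forms where antibody binds, and binding requires an accessible epitope. Antibodies recognize different epitopes, so demonstrated performance in old tissue, rather than clonality, must decide. Order Abcam ab104224 and start at 1:5,000. It can work after two decades, whereas ab177487 may fail by five years.

Darkness likewise reflects both biology and storage, with NeuN, Iba1 and Nissl weakening and GFAP sometimes strengthening. Therefore, compare donors with similar fixation times. Findings vary between laboratories, so first stain your one-year and nineteen-year blocks side by side.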